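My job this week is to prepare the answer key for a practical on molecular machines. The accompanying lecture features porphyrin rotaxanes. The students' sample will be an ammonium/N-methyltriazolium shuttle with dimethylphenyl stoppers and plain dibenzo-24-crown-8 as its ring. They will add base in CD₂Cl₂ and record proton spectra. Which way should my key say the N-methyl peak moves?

I remember that hanging zinc tetraphenylporphyrin from the crown through an amide makes this peak move downfield with base. Does that affect the class? Their ring is the plain crown, and the reversal vanishes without the substituent, so the standard answer stands. I will also expect them to point out the downfield moves of the triazolium C–H and the methylene beside it, and the upfield move of the methylenes next to the ammonium. My key will say that the methyl moves upfield when the crown reaches the triazolium.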